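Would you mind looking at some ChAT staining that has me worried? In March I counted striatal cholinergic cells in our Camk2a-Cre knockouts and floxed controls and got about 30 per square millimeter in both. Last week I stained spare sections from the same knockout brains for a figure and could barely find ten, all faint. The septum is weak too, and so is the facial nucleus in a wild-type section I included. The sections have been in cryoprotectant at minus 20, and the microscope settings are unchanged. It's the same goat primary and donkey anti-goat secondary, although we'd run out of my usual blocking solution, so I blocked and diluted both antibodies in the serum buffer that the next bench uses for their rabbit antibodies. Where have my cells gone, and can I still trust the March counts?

Your cells are almost certainly still there, and I suspect the borrowed buffer contains normal goat serum, the usual block for goat anti-rabbit secondaries. Its goat IgG would soak up your donkey anti-goat, leaving little to bind the ChAT primary. The weak wild-type facial nucleus shows that the stain failed, since those motor neurons should be blazing.

Ask the next bench what's in it, then restain spare sections using 5% normal donkey serum and 0.3% Triton in PBS for the block and both antibodies. Make fresh dilutions, and avoid milk and ordinary BSA, because anti-goat secondaries also recognize bovine IgG. Running one wild-type section in each buffer will confirm the cause. Use unstained sections for the figure, since last week's may retain goat IgG.

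If both buffers give weak staining, try a fresh primary aliquot, then fresh secondary. Storage is the least likely cause, as ChAT generally keeps well in cryoprotectant, but freshly cut tissue would test it.

You can trust the March counts. That run gave matching, plausible densities in both genotypes, and these are the same brains, so the cells can't have died since. Discard last week's numbers, and keep a facial nucleus section in future runs as your positive control.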